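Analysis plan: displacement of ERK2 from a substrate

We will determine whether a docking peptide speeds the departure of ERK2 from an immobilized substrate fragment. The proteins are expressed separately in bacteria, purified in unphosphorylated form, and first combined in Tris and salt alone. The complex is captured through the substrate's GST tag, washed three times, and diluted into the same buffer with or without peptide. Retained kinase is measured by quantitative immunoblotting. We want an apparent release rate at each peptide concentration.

The washed complex will be used directly in a standard dissociation assay.

Washing would be a concern for a kinase caught partway through phosphorylating its substrate. Such a kinase can lose its product ADP during isolation, letting added ATP bypass a regulated exchange step and hide the need for regulators. That situation calls for preloading with ADP and Mg²⁺. Our proteins first meet without ATP, so no phosphate has been transferred and there is no ADP-bound state to restore.

1. Divide each preparation among buffer, a concentration series of docking peptide, and a nonbinding control peptide. Match bead amount, volume, solvent and temperature.
2. Collect a sample at time zero and at intervals spanning the decline. Separate beads from liquid promptly, with identical handling throughout.
3. Quantify ERK2 and substrate within the linear range of detection. Check that kinase lost from the beads appears in the supernatant and that the substrate stays attached.
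4. Divide each bead-bound ERK2 signal by the substrate signal in its lane, then by the same ratio at time zero, to obtain the retained fraction F.
5. Fit F(t) = P + (1 − P)exp(−kt), where k is the apparent release rate constant and P is the fraction that resists release. Inspect the residuals, and extend sampling if the plateau is poorly defined.
6. Fit independent preparations separately, and report k and P with their uncertainty for every condition.
7. Repeat the buffer control with less substrate per bead and a larger volume. A competing peptide can increase apparent release simply by preventing rebinding, and faster loss under these conditions would point to that explanation.

We will conclude that the peptide promotes net release if its effect rises with concentration and exceeds both controls. The conclusion will apply to the unphosphorylated docking complex.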